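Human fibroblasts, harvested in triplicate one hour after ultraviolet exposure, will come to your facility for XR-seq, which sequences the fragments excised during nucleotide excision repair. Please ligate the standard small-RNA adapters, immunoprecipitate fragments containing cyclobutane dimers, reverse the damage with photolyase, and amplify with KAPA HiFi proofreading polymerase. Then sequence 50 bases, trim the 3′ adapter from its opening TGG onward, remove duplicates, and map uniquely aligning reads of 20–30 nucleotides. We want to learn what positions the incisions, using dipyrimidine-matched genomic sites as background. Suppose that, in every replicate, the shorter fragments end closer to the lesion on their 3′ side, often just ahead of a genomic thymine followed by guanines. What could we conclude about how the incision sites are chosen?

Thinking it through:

Taken at face value, the pattern suggests that the 3′ incision is flexible and favors a particular sequence. Ultraviolet damage is itself sequence dependent, but the matched background largely accounts for that, and lesion formation would not readily explain a motif aligned with fragment ends. Ligase bias is also a weak explanation, because the motif lies outside the recovered fragment, where the ligase would never encounter it.

However, a thymine followed by guanines is also how the adapter begins. If that motif inside a longer fragment were mistaken for the adapter's start, the read would lose its tail while keeping its 5′ end and lesion. It would be shorter, end closer to the lesion, and map immediately before the motif. That reproduces the whole observation.

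Trimming could do this if it required only three matching bases. Yet a 50-base read of a 20–30 nucleotide insert contains at least 20 adapter bases, so a longer match should locate the junction correctly.

Amplification offers a less visible route. The primer's body can pair with the adapter while its tip pairs with the same motif a little way inside the insert, looping out the intervening bases. A proofreading polymerase can also remove mismatched terminal bases, helping imperfect matches extend. The product is a physically shortened insert joined to a complete adapter, which stricter trimming cannot restore. It survives duplicate removal as a new sequence, and can still map uniquely within the length window. Every replicate shares this chemistry, whereas the genomic background never undergoes it.

The pattern would therefore support no conclusion about sequence-directed incision. Adapter-directed shortening is the more likely explanation, although a real preference remains possible. Before interpreting the ends, prepare part of the same excised DNA with an adapter that opens with different bases, using its matching primer and a long trimming match. A motif that follows the adapter is an artifact, while one that persists would be credible evidence about incision.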